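Does a faster band mean that something has been cut? Researchers seeking self-cleaving DNA often collect the shorter product from a gel. But leftover salt lets intact guanine-rich strands fold compactly and run to the same place, so molecules that cut nothing can win the selection. Position on a gel says little about how a molecule came to be there.

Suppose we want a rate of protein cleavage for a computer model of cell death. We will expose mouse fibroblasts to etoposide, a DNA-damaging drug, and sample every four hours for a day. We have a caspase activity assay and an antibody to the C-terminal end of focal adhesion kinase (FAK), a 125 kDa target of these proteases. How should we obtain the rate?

The tempting method is to time the growth of a smaller band. Whenever a product is recognised by its position, though, everything else arriving there is added to the yield.

The equivalent of the folded DNA is FAK-related non-kinase, or FRNK, a 40 kDa protein that matches FAK's end. The model would receive a greatly inflated cleavage rate. Unlike folding, this cannot be cured by desalting and heating, because the cell really makes a second protein.

DNA damage switches on FRNK's own promoter while FAK disappears independently. One band rising as the other falls is therefore no proof of cutting, even with caspases active. Before fitting anything, treat cells that lack full-length FAK but retain FRNK's transcription unit, where no band can be a FAK fragment. Also treat normal cells with the caspase inhibitor QVD-OPh, confirming the block. Expect the band in both. If so, report FRNK accumulation and FAK loss separately, and take caspase kinetics from the activity assay.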